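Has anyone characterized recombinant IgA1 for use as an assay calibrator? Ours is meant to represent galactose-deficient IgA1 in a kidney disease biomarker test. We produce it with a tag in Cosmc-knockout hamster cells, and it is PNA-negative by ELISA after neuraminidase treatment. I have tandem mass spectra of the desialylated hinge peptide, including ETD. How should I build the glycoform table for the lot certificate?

Best answer: Include galactosylated candidates, even though the cells were designed to prevent them. Cosmc helps the core 1 synthase fold, and deleting it leaves the enzyme's own gene in place. Low levels of core 1 can remain, visible to a mass spectrometer when a PNA plate shows nothing. Counting only GalNAcs could therefore certify a lot as galactose-free without ever testing that claim.

Make Tn (HexNAc, +203.0794 Da) and core 1 (Hex1HexNAc1, +365.1322 Da) variable on every hinge serine and threonine. Allow combinations, since one core 1 may sit among several Tn residues, and set the cap high enough to fill all sites.

Reports from other labs are inconsistent, so examine each lot. A credible hit lies 162.0528 Da above the matching all-Tn hinge and produces m/z 366.140. Use ETD to place it, or list the position as ambiguous. State that percentages from ion intensities are approximate.

For a calibrator specified to contain no core 1, move production to a knockout of the synthase gene, C1galt1, and repeat the analysis.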